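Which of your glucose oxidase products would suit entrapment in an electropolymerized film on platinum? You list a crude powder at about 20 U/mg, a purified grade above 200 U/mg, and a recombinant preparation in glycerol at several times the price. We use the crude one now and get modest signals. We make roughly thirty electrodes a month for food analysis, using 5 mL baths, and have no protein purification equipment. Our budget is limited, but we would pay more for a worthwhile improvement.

The purified grade above 200 U/mg is the one to choose. The film holds only a limited amount of protein, so higher specific activity should give more signal, though not necessarily tenfold. Crude preparations can also contain catalase, which destroys the peroxide you measure, so check that figure on the lot certificate.

The recombinant product is unlikely to repay its price here, and its glycerol would carry into your bath. It makes sense mainly if you need especially low contaminating activities.

1. Buy a small pack first. At 1 mg/mL, each bath takes 5 mg, so six baths of five electrodes would use 30 mg a month.
2. Dissolve it gently in the deoxygenated monomer solution just before coating. It needs no further purification.
3. Coat three electrodes with each grade under your usual conditions, then compare glucose slope, linear range and ascorbate rejection.
4. If signals remain modest and you use dilute o-phenylenediamine, try 300 mM, since dilute baths can seal well yet trap little active enzyme. This varies between labs, so compare with your usual bath. Try 2 to 5 mg/mL enzyme last, as it may add nothing at 300 mM.

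Higher activity can shorten the linear range, so food extracts may need more dilution. Store the powder desiccated at −20 °C and let it warm before opening.

If cost is still a concern, use 1 to 2 mL baths, or crosslink a drop of enzyme with BSA and glutaraldehyde over the finished polymer, which uses far less.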